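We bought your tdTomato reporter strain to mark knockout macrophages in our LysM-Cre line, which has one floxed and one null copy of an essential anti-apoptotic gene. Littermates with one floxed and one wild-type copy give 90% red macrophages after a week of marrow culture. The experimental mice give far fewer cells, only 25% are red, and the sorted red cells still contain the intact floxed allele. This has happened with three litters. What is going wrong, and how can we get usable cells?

Most likely, true knockouts die and you are growing escapers. The reporter recombines independently of your gene, so red does not guarantee deletion. Controls survive on their wild-type copy.

1. Delete after differentiation, using floxed/null mice with CreERT2 instead of LysM-Cre. Try 0.5 µM 4-hydroxytamoxifen on day 6, sampling at 24, 48 and 72 hours to catch protein loss before death.
2. For a quicker start, treat Cre-negative floxed/null macrophages with TAT-Cre.
3. If that window is too short, try 20 µM Q-VD-OPh, although caspase inhibition can trigger necroptosis. For a BCL-2 family gene, removing BAX and BAK gives more durable rescue.

To confirm selection, check annexin V and deletion on days 3, 5 and 7. Validate each preparation by blot, with Cre-exposed floxed/wild-type controls.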